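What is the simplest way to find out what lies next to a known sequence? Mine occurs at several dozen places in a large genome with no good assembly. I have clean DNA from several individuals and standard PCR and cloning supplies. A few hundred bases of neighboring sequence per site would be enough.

Use two PCR rounds. Order a long outward primer that anneals at high temperature, and at least four walkers with ten degenerate bases ahead of a 3' six-base palindrome. Put one common tail, about 19 bases long, on all their 5' ends.

For each walker, mix 30–40 ng DNA, Taq, 0.2 µM specific primer and 0.5 µM walker. Cycle 20 times at 72°C to accumulate single-stranded flanks. Then allow one to three cycles annealing at 55–65°C. This count matters most, because additional ones let background build. Dilute 30-fold and run 23–29 two-step cycles at 70–72°C with 0.4 µM tail primer.

You might expect the tail to amplify mostly random genomic fragments. Those need the walker to succeed twice, though, and your flanks need it only once. Success is rare, which probably explains why distinct bands are normally genuine without nesting.

Experience is confined to one laboratory and one transposon family, so reamplify single-primer controls too. If only the pair gives bands, clone them and look for your known sequence running beyond the primer into new DNA.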